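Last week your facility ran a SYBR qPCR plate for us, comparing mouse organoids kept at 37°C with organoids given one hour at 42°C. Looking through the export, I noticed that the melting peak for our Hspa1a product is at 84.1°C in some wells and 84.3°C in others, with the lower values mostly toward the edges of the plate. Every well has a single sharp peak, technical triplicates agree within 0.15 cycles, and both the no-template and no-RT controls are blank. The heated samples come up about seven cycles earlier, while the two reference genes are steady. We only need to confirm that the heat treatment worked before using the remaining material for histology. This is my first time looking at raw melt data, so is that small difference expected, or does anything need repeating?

That difference is expected, and nothing needs repeating. A 0.2°C spread is within normal temperature variation across a qPCR block, and the lower values clustering at the edges fit a small position effect. Primer dimers or a different product would usually give an extra peak, a shoulder or a considerably larger shift.

Your single sharp peaks, tight triplicates and blank controls all support a clean assay. With steady reference genes, seven cycles corresponds to roughly 130-fold induction of Hspa1a, assuming near-perfect efficiency. The heat treatment worked, so go ahead with the histology.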